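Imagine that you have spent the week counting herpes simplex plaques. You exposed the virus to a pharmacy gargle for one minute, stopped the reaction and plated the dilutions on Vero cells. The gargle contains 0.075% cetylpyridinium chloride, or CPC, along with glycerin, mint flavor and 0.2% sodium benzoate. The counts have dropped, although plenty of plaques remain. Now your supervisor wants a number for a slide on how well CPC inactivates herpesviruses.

You probably asked whether anything else in the bottle could kill the virus. Did you also ask whether anything could hold CPC back? Benzoate can, probably by drawing it into micelles, and the cost may be a couple of logs.

Millimolar concentration is 10,000 times percent weight per volume, divided by molecular weight. That gives about 14 for benzoate and only 2 for CPC. Counting more plates will never undo that.

So test CPC by itself, then add each suspect ingredient back, with the gargle and its vehicle alongside. Hold concentration, pH, soil and timing constant. Stop exposure promptly, and check recovery and cell toxicity. Take log10 of control titer over treated titer, and see which addition lowers it beyond replicate scatter. If both treatments hit the detection limit, shorten the exposure. Finally, ask whether your mixture reproduces the gargle.

The evidence here is thin and comes from a different virus, so you must measure your own gap. For today, put the gargle's name on the slide and say that CPC alone is probably stronger.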